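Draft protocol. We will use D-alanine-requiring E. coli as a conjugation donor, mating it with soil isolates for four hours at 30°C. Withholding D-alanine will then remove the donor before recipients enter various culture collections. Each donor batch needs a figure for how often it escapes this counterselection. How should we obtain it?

Comments. A colony count scores escape only when the cell also withstands the plate. Such compound readouts give false blanks. In flies, a recombination reporter can stay dark despite receiving its triggers, possibly because the cell silences the surrounding gene.

Here the dark cells are escapees whose thin walls probably rupture. You could certify a batch that persists in gentler media. LB finds roughly a tenth as many D-alanine escapees as osmoprotective agar, so use both.

1. Prepare LB and brain-heart infusion agar containing 100 g/L sucrose and 5 mM magnesium sulfate.
2. Plate washed donor on each, with and without 200 µg/mL D-alanine.
3. Count until numbers plateau, and restreak escapees on the medium that yielded them.
4. Divide confirmed escapees by viable cells, and certify the batch on the higher frequency.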